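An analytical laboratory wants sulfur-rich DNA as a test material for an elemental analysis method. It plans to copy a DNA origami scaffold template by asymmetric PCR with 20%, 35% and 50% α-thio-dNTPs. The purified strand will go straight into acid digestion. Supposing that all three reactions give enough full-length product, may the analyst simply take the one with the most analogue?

A hasty answer of "stop at 20%" would give up sulfur for no benefit. That starting level belongs to scaffolds destined for small wireframe particles, where 35% or more can impair folding and serum survival despite a successful PCR. This strand goes directly into acid and is never folded, so neither property matters. The amount of product and its sulfur content are the proper criteria. The analyst should take the 50% reaction, purify it thoroughly so that leftover analogues contribute no sulfur, and proceed with the analysis.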